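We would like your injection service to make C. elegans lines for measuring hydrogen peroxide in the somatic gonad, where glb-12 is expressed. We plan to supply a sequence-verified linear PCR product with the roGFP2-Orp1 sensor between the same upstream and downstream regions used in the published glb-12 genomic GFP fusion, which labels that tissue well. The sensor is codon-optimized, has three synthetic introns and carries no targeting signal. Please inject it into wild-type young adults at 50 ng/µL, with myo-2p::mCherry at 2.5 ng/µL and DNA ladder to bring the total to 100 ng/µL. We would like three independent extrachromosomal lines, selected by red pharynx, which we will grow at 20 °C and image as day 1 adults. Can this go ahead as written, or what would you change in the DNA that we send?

My first thought is silencing, because repetitive arrays express poorly in the germline. The somatic gonad escapes that silencing, however, so arrays should serve. Linear DNA forms arrays readily, the concentrations are reasonable, and the red pharynx is well away from the tissue being imaged. An untargeted sensor should also work, provided cytosolic peroxide is what you want to measure.

I am less sure that the flanking regions will drive expression there. The fusion that labels the gonad is genomic, so it contains the glb-12 exons and introns too. Your construct removes those, and worm introns can carry tissue-specific enhancers. Synthetic introns improve expression generally but would not replace such an element. Nothing stated shows that the flanks suffice, so I see a risk of three good red lines with no gonadal signal, all sharing the same defect.

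Could I simply fuse the sensor to the whole gene? That would restore the missing sequence, but GLB-12 is a membrane-associated globin that generates superoxide. A fusion could relocate the sensor, and extra active copies could alter the peroxide being measured. I therefore want the native DNA present without extra functional protein, and the sensor translated separately.

I would change the construct before injection. Keep the same flanks and the full glb-12 exon and intron structure, disable the protein with a small coding change, such as replacing the proximal haem-binding histidine, and follow its stop codon with an SL2 trans-splicing linker and your sensor. The injection mix, selection and growth conditions can stay as written. My one precaution is to confirm gonadal fluorescence in the first transmitting lines, since a red pharynx only shows that the array is present.

I expect this version to reproduce the gonadal pattern, with moderate confidence. Your original might work too, but it depends on an untested assumption about where the regulatory elements lie.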